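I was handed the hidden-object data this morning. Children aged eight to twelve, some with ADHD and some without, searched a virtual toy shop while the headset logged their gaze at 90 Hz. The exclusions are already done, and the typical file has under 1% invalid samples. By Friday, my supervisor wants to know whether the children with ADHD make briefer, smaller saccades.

Passing exclusion doesn't tell me that both groups were tracked equally well. A few missing samples can split a saccade, making one group's movements look shorter. I'm tempted to count fidgeting-related loss as part of ADHD, but that would pass off recording error as eye behavior.

I'll compute percent invalid per child, confirm that the groups' ranges overlap, and fit `outcome ~ group + age + sex + percent_invalid`, keeping loss continuous. I'll report that beside the fit without loss, with confidence intervals. If the difference doesn't survive, I'll write that it cannot be distinguished from tracking quality.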